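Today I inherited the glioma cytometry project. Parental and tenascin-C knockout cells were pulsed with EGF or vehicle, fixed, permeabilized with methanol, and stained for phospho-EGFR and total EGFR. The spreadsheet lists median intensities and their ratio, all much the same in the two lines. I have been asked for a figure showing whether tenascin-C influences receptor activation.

The methanol step catches my eye. After permeabilization, the total antibody sees internal EGFR too, although the EGF could reach only what was outside. A matrix knockout might change that split without changing the sum, so a flat ratio could conceal a different response per exposed receptor.

I need sister dishes in each new run, harvested identically and stained live on ice with an ectodomain antibody. They must receive no EGF, or internalization will distort my estimate of the starting pool. I will detach them without protease, exclude dead cells and subtract background staining.

For each run, I will scale three quantities to parental: vehicle-subtracted phospho/total (R), total staining (T) and surface staining (S). Then R × T/S gives phosphorylation per surface receptor, and I average only afterward. The figure gets panels for R, S and that index.

I should not presume a shift, since the precedent is narrow and involves another receptor. The live stain will tell me. Even a changed index would not show that tenascin-C regulates EGFR directly.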